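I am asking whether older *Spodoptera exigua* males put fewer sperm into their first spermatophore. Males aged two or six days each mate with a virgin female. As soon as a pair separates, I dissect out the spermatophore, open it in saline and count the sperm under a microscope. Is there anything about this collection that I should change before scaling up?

Keep your collection as it is. Formation inside the female matters when her secretions could be mistaken for his contribution, as in a protein inventory. For that work, you would remove her five minutes into mating and let him complete the spermatophore alone. You are counting sperm, however, and a virgin female supplies none, so every one is his.

Continue to let mating finish and dissect straight away, before sperm leave for storage. Use a fixed saline volume, mix evenly and count without knowing the male's age.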